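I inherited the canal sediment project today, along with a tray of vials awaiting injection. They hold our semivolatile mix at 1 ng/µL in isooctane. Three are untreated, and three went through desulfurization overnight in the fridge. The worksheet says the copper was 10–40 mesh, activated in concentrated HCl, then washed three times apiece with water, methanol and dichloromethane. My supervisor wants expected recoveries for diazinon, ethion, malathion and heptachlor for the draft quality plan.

My instinct is to write down something dismal, since EPA 3660B names exactly these compounds as vulnerable to copper. But what kind of copper does it mean? It means fine powder, whereas ours is in pieces about 0.4–2 mm across. Borrowing that warning could leave me too low by tens of points.

I'll enter 85–90% for each. I won't mark malathion down on mechanistic grounds, because the four should finish close together. Nor do I need to propose TBA sulfite, which is more laborious and no kinder to a broad mix.

Lower surface area is the probable reason, although the washing and cold may contribute, so I'll preserve all three conditions.

Before injecting, I'll add internal standard to every vial. Recovery will be the treated analyte-to-standard ratio as a percentage of the untreated ratio. If these four come out far under 80%, I'll look into grain size, leftover acid and the amount of copper.

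Support for my forecast is narrow and doesn't cover real sediment. I still need a spiked canal extract, corrected for native pesticide, and confirmation that its sulfur peak disappears.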